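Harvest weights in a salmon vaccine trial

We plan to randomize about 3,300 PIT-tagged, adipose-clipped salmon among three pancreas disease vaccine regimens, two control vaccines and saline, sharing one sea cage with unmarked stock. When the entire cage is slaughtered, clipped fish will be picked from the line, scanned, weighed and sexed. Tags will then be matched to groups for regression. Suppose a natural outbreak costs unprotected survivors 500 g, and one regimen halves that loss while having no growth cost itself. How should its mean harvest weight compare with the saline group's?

Six equal groups give about 550 fish each. Allowing roughly 20% for deaths, lost tags and missed clips leaves 440 per group. With an assumed harvest standard deviation of about 1 kg, the difference between two means has a standard error near 70 g, against an expected benefit of 250 g.

Unequal recovery from the line could bias that difference only if it depended on weight differently among groups. All groups carry the same clip, identities are matched afterwards, and the whole cage is slaughtered, so there is little opportunity for this. Even missing the lightest 5% in one group alone would shift its mean by only about 100 g, and realistic, shared losses would largely cancel.

Protection of saline fish by vaccinated neighbours is also unlikely to erase the contrast, since the stated 500 g loss is what unprotected survivors actually suffer in this cage. Deaths among the worst affected are likewise already reflected in that figure.

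The regimen's mean harvest weight should therefore be about 250 g above the saline group's, with a rough 95% margin of 130–140 g. This is a benefit among survivors, so mortality should be reported alongside it.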